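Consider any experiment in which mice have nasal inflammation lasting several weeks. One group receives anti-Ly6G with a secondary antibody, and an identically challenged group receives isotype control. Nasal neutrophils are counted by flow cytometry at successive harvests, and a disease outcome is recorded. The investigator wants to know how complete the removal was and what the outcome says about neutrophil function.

At a given harvest, let control noses average P Siglec-F+ neutrophils and N Siglec-F− neutrophils, identified by intracellular Ly6G to avoid surface masking. Treatment removes fractions a and b of them, leaving P(1 − a) + N(1 − b).

Subtracting this from P + N and dividing by P + N gives the overall fractional loss:

D = fa + (1 − f)b, where f = P/(P + N).

Even with f known, this is one equation with two unknowns. D describes both subsets only when a equals b. Over weeks, however, a can stay high while b fluctuates, in which case D understates a and overstates b.

We must therefore measure the treated means, P′ and N′, individually. Then a = 1 − P′/P and b = 1 − N′/N. Report both at every harvest, with counts and confidence intervals. If b is small, an unaffected outcome leaves the role of Siglec-F− cells open.

When f is near zero, D approximates b and splitting adds little. Experience differs between laboratories, so test whether a exceeds b in your model.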